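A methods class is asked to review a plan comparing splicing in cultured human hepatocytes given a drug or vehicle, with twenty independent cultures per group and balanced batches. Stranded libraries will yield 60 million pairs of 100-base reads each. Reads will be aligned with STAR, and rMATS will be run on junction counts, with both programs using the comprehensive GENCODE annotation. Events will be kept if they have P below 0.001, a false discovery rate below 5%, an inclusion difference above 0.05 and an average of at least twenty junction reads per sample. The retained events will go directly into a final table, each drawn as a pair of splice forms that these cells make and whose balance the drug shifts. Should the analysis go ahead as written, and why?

We have little to complain about in the design. Twenty independent cultures per group and balanced batches deal with replication and confounding, the depth is reasonable, and the false discovery and effect size cutoffs should remove most noise. But the table claims more than a statistical difference. It says that the cells make both forms as drawn, so let's ask what establishes that.

rMATS builds events from exon structures, and comprehensive GENCODE includes many rare or partial transcripts that our hepatocytes may never make. Doesn't the twenty-read filter protect us? It applies to the event's total, so it doesn't show that every junction exists. Doesn't the inclusion difference? It requires some reads assigned to each form, but those reads needn't support the whole form.

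Take a skipped exon. Reads from its two inclusion junctions are pooled, so one can supply all the evidence while the other has none. A drug-induced change in an alternative first or last exon could then be drawn as exon skipping. Similarly, two exons labelled mutually exclusive may often be spliced together. More replicates would only make these mislabelled changes more significant.

We don't know how common this is here, but nothing in the plan would catch it, and STAR already produces the junction counts we need.

So we should run the analysis, but add a structural check before the final table. We would require every junction defining each form to have, say, at least five uniquely mapped reads in several cultures of at least one group, using reads across both boundaries for retained introns. We would also inspect the read alignments for survivors, relabelling or dropping events whose neighbouring junctions contradict the drawing. We can be fairly confident that most retained events will reflect real drug effects, while expecting some of the drawn pairs to fail.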